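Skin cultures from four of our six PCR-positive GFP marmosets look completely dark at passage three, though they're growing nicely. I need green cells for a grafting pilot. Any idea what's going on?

The likeliest explanation is transgene silencing, especially if these animals inherited a lentiviral transgene or the promoter is CMV. Next is mosaicism, if they're founders, because the fibroblasts that grew may carry little or no transgene. Marmoset twins also routinely share blood stem cells, so expect a non-carrier with a transgenic littermate to test positive in blood or untreated skin. Check the litter records, since some of your four may not be carriers. Finally, expression may simply be too weak for your microscope.

The quickest way to separate these is to run flow cytometry and GFP copy number qPCR on the cultures themselves, alongside wild-type cells and one of your green cultures. A small shift of the whole population suggests weak expression. Little or no transgene DNA points to mosaicism or twin chimerism. Around one copy per cell or more without fluorescence suggests silencing, which RT-qPCR can support. Ordinary PCR on untreated cultures won't settle it, because a few carrier cells can give a convincing band. To deplete a twin's lingering blood cells, freeze, thaw and reculture for at least five days, then repeat the PCR with a host gene control.

If there is a green minority, sort and expand it. If the transgene is absent from a founder's culture, try fresh biopsies from two or three other sites. In later generations, absence means a non-carrier, so more biopsies won't help. For silencing, treat a spare well with about 1 µM 5-aza-2'-deoxycytidine for three days, refreshed daily. Returning fluorescence supports the diagnosis, but I wouldn't graft those cells, since the drug is toxic and the effect often fades.

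For the pilot, I'd use your two green cultures, sorting if necessary and freezing plenty of early passage vials now. If the grafts must be autologous to the dark animals, transduce their fibroblasts with a lentiviral GFP vector driven by EF1 alpha or CAG, sort after about a week, and check that the signal holds for two or three passages.

Plan on anti-GFP staining plus a DNA-based check at the endpoint where the host lacks GFP, so a silenced graft isn't mistaken for a lost one. In GFP-positive hosts, including non-carriers with a transgenic twin's blood cells, a different reporter colour will distinguish the graft more reliably.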